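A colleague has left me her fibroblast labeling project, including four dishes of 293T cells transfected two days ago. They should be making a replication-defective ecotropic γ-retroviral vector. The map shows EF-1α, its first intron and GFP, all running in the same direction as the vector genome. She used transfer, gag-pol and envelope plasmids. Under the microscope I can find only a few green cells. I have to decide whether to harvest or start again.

Could these dishes be dark by design? That happens with an inverted cassette fitted with an intron that terminates the antisense transcript. The arrangement prevents double-stranded RNA and silences the plasmid's reporter, so dark producers can still make good vector, and adding Nodamura B2 can hurt.

This cassette, however, runs with the genome, and its intron is just the ordinary EF-1α one. There is no opposing transcript, and nothing should cut the GFP message short. Well-transfected cells ought to be bright by now, so I'll take the usual reading that the transfection probably failed.

First I'll put a known GFP sample under the microscope to rule out the lamp and filter. Then I'll check plasmid identity and concentration, plate healthy cells, and repeat with fresh reagent alongside a GFP control plasmid. The same three vector plasmids will do. Once most producers are green, I'll collect the supernatant and titer it on mouse fibroblasts in the normal way.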